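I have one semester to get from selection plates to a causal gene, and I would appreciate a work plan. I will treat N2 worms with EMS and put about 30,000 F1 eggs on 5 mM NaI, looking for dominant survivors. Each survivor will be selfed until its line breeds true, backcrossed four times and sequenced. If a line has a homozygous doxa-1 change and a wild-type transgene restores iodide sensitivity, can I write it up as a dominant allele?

That rescue would explain the line, but its founder could have survived for a different reason. Worms heterozygous for loss of both doxa-1 and csnk-1 survive 5 mM NaI well, while neither single heterozygote does. A line can also fix one mutation and shed the other. That loss is inferred from just one isolate, involving csnk-1 and the closely linked tsp-15, so regard it as an open possibility for your gene.

1. Freeze and sequence each survivor's earliest descendants, before any backcross. Keep heterozygous variants even if the line breeds true.
2. Rebuild the doxa-1 change in N2 by CRISPR. Score heterozygous and homozygous hermaphrodites on 5 mM NaI.
3. If only homozygotes survive, map the trait using the early stock. Knock down each candidate in the interval by RNAi in N2, including heterozygous candidates, and score iodide survival.
4. Compare the double heterozygote with both single heterozygotes, keeping any lethal allele over a balancer.

Move sequencing to the start of your semester, and describe the allele as dominant only if the rebuilt heterozygotes survive.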